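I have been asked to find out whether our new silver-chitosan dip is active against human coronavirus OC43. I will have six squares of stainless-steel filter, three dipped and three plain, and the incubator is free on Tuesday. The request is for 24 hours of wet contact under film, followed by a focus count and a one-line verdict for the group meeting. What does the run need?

It needs plastic too. Plain filter cuts recoverable OC43 by about 4.5 log in a wet day, probably by inactivating it, while plastic loses under 1 log. A tie with steel therefore wouldn't justify calling our dip inactive.

I'll incubate three sterile plastic dishes identically. In mean log₁₀ titres per cm², plastic minus plain gives the steel's effect, and plain minus dipped gives the standard reduction. Plastic minus dipped describes the whole article, and I'll flag it as nonstandard. My verdict will credit the dip only if it beats plain filter.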